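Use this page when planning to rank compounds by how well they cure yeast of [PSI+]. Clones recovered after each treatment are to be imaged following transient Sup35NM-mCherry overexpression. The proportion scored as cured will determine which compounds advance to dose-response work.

The natural first move is to count diffuse clones as cured. However, uncured clones usually look diffuse with this fusion too, so inactive compounds would advance.

1. Score with Sup35NM-GFP, because it reveals aggregates that mCherry misses.
2. Induce untreated [PSI+] and [psi-][pin-] controls in parallel. Apparent cures count only if the positive shows clear foci.
3. Require any alternative reporter to match GFP in both controls, since functional activity doesn't guarantee detection.
4. Retest mCherry-only cures with GFP before ranking, because those clones may retain the prion.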